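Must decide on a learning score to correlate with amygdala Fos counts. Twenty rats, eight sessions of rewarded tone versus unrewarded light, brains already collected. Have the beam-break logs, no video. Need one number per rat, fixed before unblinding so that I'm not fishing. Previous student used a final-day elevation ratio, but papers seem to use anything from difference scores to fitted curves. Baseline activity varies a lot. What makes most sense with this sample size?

I'd use a tone minus light difference score, averaged over sessions 7 and 8, that combines magazine time, entries and latency. Some rats enter and wait, some visit repeatedly and others just arrive sooner, so time alone can rank a good learner as poor.

For each trial, extract percentage time, entries and reversed latency (window length minus first-entry latency), scoring no response as zero and fixing a rule for rats already inside. Use matching windows before pellet delivery, so you measure anticipation rather than eating. Within each rat, z-score each measure across both cues and all sessions, run a principal component analysis, and take your difference on the first component, signed toward approach. Weights differ between rats, making scores imperfectly comparable, so check that each tracks that rat's clearest raw measure. If the logs only give entries, use entries per minute.

The subtraction removes baseline responding common to both cues, and two sessions are steadier than one. An elevation ratio is a poor fit here because quiet rats get tiny denominators and huge scores, and it doesn't measure discrimination. Fitted curves are usually unstable with eight points per rat.

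There are two good alternatives. If nearly everyone reaches the same plateau, or your question is about learning speed, average the difference across all eight sessions. If one raw measure captures everyone's learning and active rats simply do proportionally more, use tone divided by tone plus light on that measure, with a minimum response requirement. You can choose by inspecting the behaviour while still blind to Fos. Check that scores from odd and even trials agree too, since an unreliable score can't correlate well with anything. Fos mainly reflects the last couple of hours before perfusion, so if your hypothesis concerns performance in that session, use it alone.

Before unblinding, date a short plan specifying the score, the three raw measures as secondary results, exclusions, one primary amygdala subregion and Fos density averaged per rat. I'd use Spearman's correlation with a bootstrap confidence interval, plus one sensitivity analysis adjusting for pre-cue responding. Decide now how to handle staining batches as well.

Twenty rats gives about 80% power for a correlation of 0.6, so a null result won't exclude a moderate relationship. And because the tone was always rewarded, the score includes any difference in how rats respond to tones and lights, which you can gauge from the earliest trials.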